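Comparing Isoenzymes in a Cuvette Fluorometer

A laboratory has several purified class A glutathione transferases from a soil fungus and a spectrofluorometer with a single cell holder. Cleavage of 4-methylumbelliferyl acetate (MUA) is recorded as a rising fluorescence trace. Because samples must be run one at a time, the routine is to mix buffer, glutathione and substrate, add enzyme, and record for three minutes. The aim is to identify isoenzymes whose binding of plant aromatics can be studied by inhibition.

Each isoenzyme needs a second, longer run without glutathione, judged in its own right. These proteins can cleave MUA unaided, at only a few to about twenty turnovers an hour. Glutathione hastens the reaction for some and renders it undetectable for others, so the routine above overlooks useful enzymes.

1. Prepare four mixtures in 30 mM Tris-HCl, pH 8.0: enzyme alone, buffer alone, enzyme with 5 mM glutathione, and glutathione alone. Use 2 µM enzyme, and start each with 200 µM MUA.

2. Rotate the cuvettes through the holder for an hour, taking timed readings at 460 nm with excitation at 355 nm. Calibrate with 4-methylumbelliferone.

3. Subtract the second initial slope from the first, and the fourth from the third. Two blanks are necessary because glutathione reacts with the ester. A clearly positive difference in either pair indicates activity.

4. Verify that more than one product molecule forms per enzyme and that a mock purification lacks activity. A glutathione titration separates true suppression from a small signal buried in background.

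5. Determine kcat and Km for both conditions using 10–800 µM MUA, since simultaneous increases can offset each other.

6. Measure binding in glutathione-free cuvettes, with substrate S up to 500 µM and ligand I up to 10 mM. Compare competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Add each aromatic to product standards to reveal optical losses.

7. If glutathione and MUA do not compete, MUA may occupy a different site. Displacement of 8-anilino-1-naphthalenesulfonate from 3 µM protein (excitation 385 nm, emission 475 nm) is an alternative, provided glutathione displaces the dye. Neither probe suits every isoenzyme.

Suppression is attributed to overlapping MUA and glutathione sites, but the evidence is kinetic and covers few species. Other enzyme classes, or other esters, may require glutathione, so test both conditions afresh for each.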